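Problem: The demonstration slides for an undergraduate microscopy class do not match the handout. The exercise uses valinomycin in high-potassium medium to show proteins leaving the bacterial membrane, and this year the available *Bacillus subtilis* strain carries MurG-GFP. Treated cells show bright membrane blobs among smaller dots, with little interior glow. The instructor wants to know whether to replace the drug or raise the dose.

These images arise because MurG stays with fluid membrane domains, some of which merge upon depolarization. Raising the dose to force dispersal risks lysis. Instead, inspect the signal outside the blobs in phase-dark cells at ten minutes. Persisting small dots fit valinomycin. Vancomycin and nisin, which bind lipid II, make blobs too, but vancomycin erases the dots and nisin sends MurG into the cytosol. These patterns rest on few drugs, so confirm depolarization with DiSC3(5) and GFP-MinD. If both agree, keep the drug and correct the handout.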